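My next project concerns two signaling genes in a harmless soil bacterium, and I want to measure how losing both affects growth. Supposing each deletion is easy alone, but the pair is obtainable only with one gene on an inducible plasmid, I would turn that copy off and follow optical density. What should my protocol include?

Try removing the plasmid first, since difficult construction doesn't prove lethality. Vibrio cholerae O395 Δhnox ΔnosP needs one for recovery yet grows almost normally without it. Your organism needs its own test.

Passage mutant and plasmid-bearing parent for a few days without antibiotic or inducer, then screen about 100 colonies each for loss. Sequence before and after, testing extra mutations by restoration and separate deletion. Deplete, measuring residual protein, if only the parent cures or cured clones are very sick or suppressor-dependent. Otherwise, measure the verified null's growth without either additive.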